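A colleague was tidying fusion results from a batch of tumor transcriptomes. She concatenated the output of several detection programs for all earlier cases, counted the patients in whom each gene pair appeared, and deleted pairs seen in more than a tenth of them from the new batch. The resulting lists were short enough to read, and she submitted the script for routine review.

The script discards something essential: which program made each call. A single prolific caller can therefore push a genuine driver over the limit, even when several callers find it in the new tumor. Restore that column. Require agreement first, starting with two votes if there are three callers, and recount earlier patients only where one sample meets that requirement. Apply the limit afterward, keeping it well above true driver prevalence. Recurrence confined to one caller should weaken only that caller's vote. As this repair is not broadly tested, rerun confirmed cases, omitting each from the counts.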